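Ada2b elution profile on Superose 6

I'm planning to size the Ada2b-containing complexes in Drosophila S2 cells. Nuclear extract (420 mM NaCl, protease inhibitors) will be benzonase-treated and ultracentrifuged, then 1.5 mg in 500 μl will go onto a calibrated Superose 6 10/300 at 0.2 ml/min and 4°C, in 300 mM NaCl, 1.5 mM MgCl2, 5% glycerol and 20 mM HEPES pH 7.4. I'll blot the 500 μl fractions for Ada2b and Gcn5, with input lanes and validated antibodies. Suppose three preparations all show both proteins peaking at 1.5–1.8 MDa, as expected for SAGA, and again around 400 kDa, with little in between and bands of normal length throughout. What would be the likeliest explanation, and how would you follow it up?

The main alternative to two pre-existing species is that SAGA sheds its acetyltransferase module during the run, and the timing tests this. The column holds about 24 ml, so at 0.2 ml/min SAGA should emerge after roughly an hour, at 11–12 ml, and a 400 kDa species some 15–20 minutes later, about six to eight fractions away. A module released partway down would travel first at SAGA's speed and then at its own, landing between the peaks. Dissociation with a half-life near an hour would therefore fill the valley, while a half-life of minutes would erase the SAGA peak. Two peaks with little between them fit neither case. Dilution is only roughly five- to tenfold, and the salt falls from 420 to 300 mM, so loading gives little reason for a sudden burst of breakdown.

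Release during extraction would give a discrete peak and is not strictly excluded. However, 420 mM NaCl is a standard condition that SAGA generally tolerates, and this explanation needs one pool to break promptly while the rest stays stable. Normal band lengths argue against cleavage of either protein, and benzonase makes nucleic acid tethering unlikely. The load is about 2% of the column volume at 3 mg/ml, well within its capacity.

The likeliest explanation is that Ada2b and Gcn5 occupy both SAGA and a separate, stable, smaller complex, probably an ADA-like module with Ada3 and Sgf29. The 400 kDa value is an apparent mass that depends on shape. The key follow-up is to immunoprecipitate Ada2b from each peak and identify its partners by mass spectrometry. The smaller peak should contain Gcn5, Ada3 and Sgf29 but lack SAGA core subunits such as Spt3 and Ada1. This also confirms physical association, since Gcn5 belongs to ATAC as well. Rerunning the SAGA peak after exposure to extraction buffer would check that it does not generate the smaller species, and a histone acetylation assay would test that species' activity.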